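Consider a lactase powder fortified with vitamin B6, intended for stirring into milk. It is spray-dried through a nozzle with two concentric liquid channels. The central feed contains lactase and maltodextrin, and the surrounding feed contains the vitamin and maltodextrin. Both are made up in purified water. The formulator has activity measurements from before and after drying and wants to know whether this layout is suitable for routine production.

A central enzyme feed can waste yield when the other stream carries its substrate, probably because small molecules diffuse into the slowly drying core and react there. Such pairs, including alliinase and alliin, are best started with the enzyme outside. Vitamin B6, however, is not a substrate for lactase, and lactose arrives only with the milk. Inward diffusion therefore starts no enzymatic reaction. Retain the layout and judge it in the normal way: divide activity after drying by activity before, both per gram of total solids, and compare that fraction with the specification.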